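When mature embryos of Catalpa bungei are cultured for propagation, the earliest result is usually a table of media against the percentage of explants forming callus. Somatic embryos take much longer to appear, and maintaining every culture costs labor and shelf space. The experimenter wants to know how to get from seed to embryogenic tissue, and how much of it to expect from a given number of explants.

An explant succeeds only if it forms callus, that callus survives and develops, and the resulting tissue becomes embryogenic. Overall yield is the product of those three rates, so a zero anywhere cancels everything else.

The familiar choice of 2,4-D with little cytokinin fails at the second requirement. It can produce a respectable callus percentage here, but the tissue is brown and becomes necrotic. Green, compact callus has a route onward, so the first medium must favor it, and scoring must distinguish it.

1. To make that tissue, let cytokinin dominate. Use full-strength MS containing 1.5 mg/L benzyladenine (BA), 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8. Incubate intact embryos in the dark at 25°C.

2. When the cotyledons, hypocotyl and plumule emerge, grow them separately on the same medium. Record green, yellow and brown callus at 20 days, and subculture at three-week intervals. Upwards of half should be green.

3. To advance the compact green callus, place it on DKW containing 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, with 16 hours of light daily at about 50 µmol/m²/s. Nearly half should become yellow-green, but far less will if NAA is cut sharply.

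4. Because DKW does not support the final change, transfer yellow-green callus to 1.5-strength MS containing 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Ordinary MS also serves. Roughly one piece in six should be embryogenic within 20 days.

5. Multiply the rates. Ignoring any division of callus, 1/2 × 1/2 × 1/6 gives about four successes per hundred explants.

These expectations rest on a single genotype. For unfamiliar seed, induce at 1.0, 1.5 and 2.0 mg/L BA, with three replicates of about 27 explants each. Where green rates are close, choose less browning, then verify embryo production. None of this rules out yellow callus, or 2,4-D with more cytokinin, other salt strengths or immature embryos.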